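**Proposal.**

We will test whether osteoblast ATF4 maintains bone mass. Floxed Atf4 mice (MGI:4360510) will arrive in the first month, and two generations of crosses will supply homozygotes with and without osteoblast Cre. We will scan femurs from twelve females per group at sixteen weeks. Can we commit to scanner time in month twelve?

**Review.** The schedule relies on a modified reference group, with no unmodified one. Whatever damage such a reference does by itself vanishes from the comparison. An effective antiviral coating can likewise seem inert against bare steel, which itself depletes virus during prolonged wet contact.

Here, controls short of ATF4 could cost you a year and falsely suggest that bone doesn't need it. This allele is reported to be null without Cre, through a disrupted first splice donor. That evidence comes from only one colony, but bone is probably affected.

Postpone the booking. Before importing, request DNA and sequence the insertion junctions. Obtain cells from Cre-negative homozygotes and wild-type littermates, and compare ATF4 after thapsigargin. Unless your stock induces it normally, rebuild the timetable around another, validated allele.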